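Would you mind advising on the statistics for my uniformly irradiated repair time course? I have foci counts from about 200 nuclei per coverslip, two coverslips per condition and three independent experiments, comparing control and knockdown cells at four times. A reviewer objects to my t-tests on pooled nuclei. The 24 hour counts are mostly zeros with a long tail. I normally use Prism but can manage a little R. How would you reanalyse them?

I'd fit a negative binomial mixed model. The reviewer is right that nuclei sharing a coverslip aren't independent, and your biological n is three. The negative binomial also handles the long tail and usually the zeros.

With one row per nucleus, time as a factor and unique coverslip IDs, use the glmmTMB and emmeans packages:

`fit <- glmmTMB(foci ~ group*time + experiment + (1|experiment:group:time) + (1|coverslip), family=nbinom2, data=d)`

`summary(pairs(emmeans(fit, ~group|time, type="response")), by=NULL, adjust="holm", infer=TRUE)`

- Make experiment a factor too, so it acts as a block.
- Report the ratio between groups at each time with its confidence interval. The group by time interaction tests whether repair kinetics differ.
- Check residuals with DHARMa, adding zero inflation only if the model underpredicts zeros.
- Treat borderline p-values cautiously, since they can be optimistic with three experiments.

If the model won't converge or you prefer Prism, average each coverslip, then each pair, giving three values per group and time. Run a two-way ANOVA matched by experiment, with Šidák comparisons, logging the means if their spread grows with their size. This is entirely defensible, because means of 400 nuclei behave well despite the skew.

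Either way, plot the three experiment means over the individual nuclei. At 24 hours, also show the percentage of nuclei above a fixed threshold, such as five foci, to capture the tail.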